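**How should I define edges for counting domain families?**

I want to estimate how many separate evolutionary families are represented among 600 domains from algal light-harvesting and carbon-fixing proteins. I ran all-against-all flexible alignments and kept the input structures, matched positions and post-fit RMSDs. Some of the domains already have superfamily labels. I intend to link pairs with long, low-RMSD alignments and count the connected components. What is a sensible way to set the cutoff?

**Best answer**

Your count depends on which RMSD goes into that cutoff. A flexible fit repositions pieces separately, so even unrelated domains can look close, whatever the usual bend penalties. In your network, a single false edge can merge two families and lower the count.

Reuse the matched positions, but go back to the unmodified structures. For each pair, center the two sets of N matched Cα atoms and superpose them with one least-squares rotation. Take the root mean square of all N remaining distances. Turn off any automatic outlier pruning, which would erase the disagreement you need to see.

Add an edge when this RMSD minus mN is below a threshold. Learn both constants from your labeled domains, minimizing false links at the sensitivity you need, and check them on superfamilies you withheld.

Before reporting a number, inspect the edges that bridge large clusters, since this score is not known to distinguish common ancestry from a merely shared fold. Also check whether a large hinge motion has split a real family.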